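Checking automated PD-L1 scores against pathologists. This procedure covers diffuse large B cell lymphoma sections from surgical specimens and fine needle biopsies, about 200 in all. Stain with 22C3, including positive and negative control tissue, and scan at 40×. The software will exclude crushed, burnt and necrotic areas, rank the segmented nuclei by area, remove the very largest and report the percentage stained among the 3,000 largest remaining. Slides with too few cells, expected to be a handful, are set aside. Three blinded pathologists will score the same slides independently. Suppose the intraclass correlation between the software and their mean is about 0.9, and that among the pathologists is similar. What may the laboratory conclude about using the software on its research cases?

The laboratory may use the software for comparable research cases stained and scanned this way, since it agrees with the pathologists about as well as they agree with one another. Fine needle biopsies offer less tissue, which would matter if scores rested on few or damaged cells. However, damaged areas are excluded, inadequate slides are set aside, and every score uses 3,000 cells, giving a counting error of roughly one percentage point. The pathologists also read the same slides, so any unrepresentative sampling of the tumour affects both methods. Report the correlation with its confidence interval and the number of slides excluded, and retain the same controls and adequacy rule in routine use.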